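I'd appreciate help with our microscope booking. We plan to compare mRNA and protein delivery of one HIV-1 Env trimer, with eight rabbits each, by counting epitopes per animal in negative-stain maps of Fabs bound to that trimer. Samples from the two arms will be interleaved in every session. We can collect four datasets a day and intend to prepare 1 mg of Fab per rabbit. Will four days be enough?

Day-to-day variation in staining is what people generally fret about, but interleaving keeps it from favouring either arm.

My concern is the assumption of one dataset per sample, which makes a single binding partner responsible for reporting everything in a mixture. Counts made that way can run low, probably because prominent binders mask the less prominent. The shortfall needn't be equal in mixtures of different composition.

Suppose that one delivery route drives an especially strong strain-specific response. Its rabbits might then score fewer epitopes despite targeting just as many, and your statistics would present a detection difference as a narrower repertoire. Although the mechanism is unproven, the matched Env trimer can leave out antibodies, especially to conserved gp41, that become visible on a related strain's trimer.

Book eight days, so that all sixteen rabbits can be mapped on both, and hold a ninth for repeating matched complexes where the maps disagree. Beforehand, use ELISA to select a stable, native-like heterologous trimer that the sera recognize. Each separate complex takes 15 µg of trimer and 0.5–1 mg of Fab, so aim for 3 mg per rabbit to cover a repeat. Keep interleaving, and collect similar particle numbers throughout. In the analysis, compare the arms on each trimer and then on the number of distinct epitopes per animal across both.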